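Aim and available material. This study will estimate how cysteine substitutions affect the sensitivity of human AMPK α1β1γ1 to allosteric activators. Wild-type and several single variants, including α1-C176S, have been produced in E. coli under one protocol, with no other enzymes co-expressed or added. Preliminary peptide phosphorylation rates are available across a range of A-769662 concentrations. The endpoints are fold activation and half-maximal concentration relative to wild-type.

The primary analysis will use only preparations with matched phosphorylation. A shared protocol does not ensure this, because wild-type acquires phosphate on around 60% of β1-Ser108 during expression and C176S is expected to acquire none. Since pSer108 stabilises the activator pocket, the preliminary curves confound substitution with modification.

Each untreated preparation will first be immunoblotted for pSer108, pThr172, α1 and β1, alongside a CaMKK2-treated wild-type standard. Support for the C176S effect is narrow and occupancy may vary with culture conditions, so no variant's state will be assumed.

All proteins will then receive CaMKK2 and MgATP until both phosphosites reach a plateau. Mass spectrometry will confirm comparable occupancy, as a change near Thr172 could alter antibody recognition. Curves will be measured again, with fold activation calculated as the rate with compound divided by the same preparation's vehicle rate.

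Untreated C176S will not be excluded as misfolded if A-769662 and AMP activate it synergistically. A deficit that disappears after matching will be reported as consistent with unequal phosphorylation. Only persistent differences will be considered direct effects of substitution.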